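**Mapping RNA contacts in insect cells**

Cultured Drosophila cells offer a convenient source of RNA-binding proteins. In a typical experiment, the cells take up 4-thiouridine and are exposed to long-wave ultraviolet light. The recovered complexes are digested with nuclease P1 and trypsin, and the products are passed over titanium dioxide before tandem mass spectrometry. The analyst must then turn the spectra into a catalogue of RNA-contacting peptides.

The pairing of P1 with titanium dioxide calls for an adduct that the enzyme's specificity would not suggest. P1 produces 5′-monophosphates, yet the most common crosslinked species can be one nucleotide carrying two phosphates. Even a minimal search therefore needs +385.9916 Da (4-thio-UMP − H₂S + HPO₃) alongside +306.0253 Da. Dinucleotide masses cannot substitute for it.

Screen longer, extra-phosphate and sulfur-retaining forms in a trial search, and discard those without good matches. Specify cleavable adducts on any residue, at least two missed cleavages and no protein phosphorylation. Select fragment remnants by identification yield at 1% false discovery rate.

Mass alone leaves the second phosphate's position ambiguous. Seek several fragments with unphosphorylated serine, threonine and tyrosine, and expose a duplicate sample to lambda phosphatase. True nucleotide diphosphates should persist as separately counted phosphopeptides dwindle, while matches that disappear are suspect.

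The evidence for this adduct's predominance comes only from yeast, so establish the distribution in fly samples directly. Reassess it whenever the nuclease or enrichment changes.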